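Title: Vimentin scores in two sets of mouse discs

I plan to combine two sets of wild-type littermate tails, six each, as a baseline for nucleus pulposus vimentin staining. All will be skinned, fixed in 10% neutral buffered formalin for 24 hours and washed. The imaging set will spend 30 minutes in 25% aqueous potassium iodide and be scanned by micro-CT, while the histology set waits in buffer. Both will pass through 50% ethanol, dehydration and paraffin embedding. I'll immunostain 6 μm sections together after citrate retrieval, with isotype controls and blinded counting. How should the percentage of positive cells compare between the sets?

Imagine that we get a misleading baseline despite clean isotype controls and blinded counts. Those controls cannot reveal lost antigen, so we would first suspect the iodide soak. At roughly 1.5 M, iodide can loosen protein structure and extract unfixed proteins. Here, though, vimentin has already been cross-linked for 24 hours, the exposure is brief, and the salt washes out in aqueous ethanol. Fresh, colourless potassium iodide also lacks the reactive iodine found in Lugol's solution. To change our percentage, it would have to push positive cells below detection, which is unlikely for an abundant filament protein stained after citrate retrieval.

Next we might suspect shrinkage from the concentrated salt, or drying during the scan. These could alter the spacing and appearance of the cells, but we are counting a fraction of cells, which is much less sensitive to shrinkage than cells per area. Fixed tails kept moist should show little effect beyond the dehydration that both sets undergo anyway.

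Finally, we could lose tissue at the microtome. No decalcification is listed, and mineralised vertebrae can tear paraffin sections and pull out the nucleus pulposus. That is a real practical concern if the bone remains attached, but it would be visible and would affect both sets. We can decalcify both identically in EDTA after the scanning step, or section discs dissected free of bone.

We should expect about the same percentage of vimentin-positive cells in the two sets, with no systematic reduction from the iodide and scan. Combining them as a baseline of twelve animals is reasonable, using the same disc levels and comparable section planes.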